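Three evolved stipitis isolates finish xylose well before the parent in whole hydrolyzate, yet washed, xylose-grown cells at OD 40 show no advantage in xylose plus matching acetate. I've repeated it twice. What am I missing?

My best bet is that your isolates are better at switching from glucose to xylose under stress. In hydrolyzate, stipitis uses glucose first and must then induce its xylose enzymes in the presence of acetate and ethanol, which can cause a long lag. Xylose-grown cells are already induced, so your assay skips that step.

The other good candidates are tolerance of furans and phenolics, which your assay omits, and better growth or survival, which matters little at OD 40. Your existing curves may tell you which. A shorter pause after glucose suggests the switch, an earlier start on glucose suggests detoxification, and more biomass with the same uptake per cell suggests growth.

Next, grow the parent and isolates separately on glucose and on xylose. Harvest while sugar remains, since running out of glucose can relieve repression. Wash them and promptly test both sets at OD 40 in xylose plus acetate, with and without glucose at the hydrolyzate level. Match the pH as well as the acetate, since pH sets its toxicity, and sample every two hours early on and around glucose exhaustion. In the flasks without glucose, calculate specific xylose uptake from the moment of inoculation so that the lag counts. Compare with the parent separately for each preculture, because the order can reverse. An advantage that appears only after glucose exposure supports the switch, and the glucose-grown ranking is then the better guide for your hydrolyzate.

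If they still tie, compare them in hydrolyzate and defined medium with acetate, at OD 0.5 and 40, with viable counts. A gap only in hydrolyzate implicates its other inhibitors or nutrients, while a gap only at low density points to growth or detoxification.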